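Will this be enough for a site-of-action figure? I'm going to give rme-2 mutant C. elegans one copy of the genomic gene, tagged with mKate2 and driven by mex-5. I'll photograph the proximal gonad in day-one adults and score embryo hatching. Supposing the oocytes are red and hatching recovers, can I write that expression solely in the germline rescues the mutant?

Rescue comes from protein wherever the construct supplies it, and mex-5-driven genomic rme-2 can give intestinal signal too. Gonad pictures therefore cannot support "solely."

Photograph entire worms alongside untagged day-one adults, using identical settings in red and a second channel. In gut cells clear of the gonad, a distinct red-only excess is your tag, while a match to controls is autofluorescence. If it is the tag, your first attempt should be cDNA with synthetic introns at the same locus. Recheck fluorescence and hatching, and write that sentence when rescue holds without gut signal.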